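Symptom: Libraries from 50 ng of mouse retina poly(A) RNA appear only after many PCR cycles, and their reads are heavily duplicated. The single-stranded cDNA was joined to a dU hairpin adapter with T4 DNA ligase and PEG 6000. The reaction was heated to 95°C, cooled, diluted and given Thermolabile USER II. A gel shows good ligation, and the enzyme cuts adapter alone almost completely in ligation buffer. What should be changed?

Remedy: Purify the ligation before digesting it. In the heated mixture, expect only about a tenth of ligated hairpins to open, however well free adapter is cut. Closed hairpins amplify poorly.

Dilute the 20 µL ligation to 50 µL with water, purify on a silica column that retains short single strands, and elute in 16 µL water. Add 2 µL each of 10× CutSmart and USER II (1 U/µL), incubate at 37°C for 15 minutes, and repurify. Losing roughly a tenth per column buys mostly complete cleavage. Keep dU in the stem, where it cuts better than in the loop.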